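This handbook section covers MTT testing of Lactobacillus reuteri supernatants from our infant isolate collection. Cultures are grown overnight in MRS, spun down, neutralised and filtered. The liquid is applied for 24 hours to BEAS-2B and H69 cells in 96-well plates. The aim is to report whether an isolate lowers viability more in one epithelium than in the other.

1. Titrate sterile, pH-matched MRS on each line, because doses do not transfer. Roughly 3% can halve the BEAS-2B signal, against 30% for H69. These estimates are thinly supported, so check them.
2. Dilute twofold from 4% to 0.0625%, since BEAS-2B may need well below 1%. Extend H69 towards 40%.
3. Keep doses where broth leaves about 90% of the blank-corrected untreated signal. Matched controls cannot rescue doses dominated by broth damage.
4. Compare supernatant-to-broth viability ratios only where both lines pass, so that broth sensitivity is not credited to bacteria.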